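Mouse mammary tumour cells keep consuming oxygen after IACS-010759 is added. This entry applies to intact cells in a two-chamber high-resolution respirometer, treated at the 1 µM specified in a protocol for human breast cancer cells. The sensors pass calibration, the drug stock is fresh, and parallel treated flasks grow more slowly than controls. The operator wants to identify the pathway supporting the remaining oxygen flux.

Titrate the inhibitor against maximal respiration in these cells before looking for another pathway. The remaining flux may still pass through complex I, since a new model can need several times more drug and growth can slow well short of full blockade.

Run vehicle in one chamber and inhibitor in the other, covering concentrations below 1 µM and above 5 µM across runs. Add oligomycin, step FCCP up to peak flux, and finish with rotenone and antimycin A. Deduct that final flux from each chamber's FCCP flux. Adopt the smallest dose at which the corrected treated value is a negligible fraction of the corrected vehicle value. The suggested range rests on very few lines, so widen it if necessary.

Do not reject a dose just because it exceeds the protocol's. Grow parental and isogenic NDUFS3 knockout cells with it for 72 hours in medium containing pyruvate and uridine. For each, calculate percent inhibition as 100 × (1 − treated fold growth / vehicle fold growth). If knockouts are inhibited, the dose has off-target effects, and you should try another inhibitor.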